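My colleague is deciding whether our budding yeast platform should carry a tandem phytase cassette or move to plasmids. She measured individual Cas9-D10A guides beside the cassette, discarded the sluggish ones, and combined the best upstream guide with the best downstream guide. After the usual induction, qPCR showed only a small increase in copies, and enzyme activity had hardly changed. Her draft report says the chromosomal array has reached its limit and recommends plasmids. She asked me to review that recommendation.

The recommendation is premature, because she tested only the pairing most open to doubt. Strong nicks on both flanks can underperform their summed rates or halt expansion, so her result does not establish a limit for the array.

She should retrieve the discarded guides. Her best guide needs an opposite partner that is moderate at its actual site, initially a third to half as fast. A nearly inactive partner also deserves a place, because it can greatly enhance a strong nick. These proportions rest on sparse evidence and need checking here.

I would request three days of induction with triplicates of the unequal pairs, her original pair, all singles and a guide-free control. She should divide copies gained by generations, counted as the summed log2(final density / initial density) of each passage. A pair rate above the summed solo rates suggests synergy, but absolute gain should decide.

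She can then verify the arrays by long reads and compare phytase activity against the plasmid strain, including clones with intermediate copy numbers. That comparison can support a platform decision.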